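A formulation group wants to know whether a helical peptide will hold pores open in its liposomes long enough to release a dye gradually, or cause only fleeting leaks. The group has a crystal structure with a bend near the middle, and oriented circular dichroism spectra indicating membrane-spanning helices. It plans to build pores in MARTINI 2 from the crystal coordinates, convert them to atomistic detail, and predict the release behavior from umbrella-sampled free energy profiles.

A long-lived pore requires a free energy minimum protected by a barrier to closure. Whether that minimum appears can depend on the coarse-grained secondary structure. Because the spectra indicate spanning helices, assign every residue as helical, including those at the bend.

Copying the crystallographic turn removes helical dihedral restraints, allowing peptides to enter the pore folded into a U. These shapes support the pore less well and can take microseconds to straighten, so they outlast short atomistic windows. The profile looks converged, yet the pore may lie tens of kJ/mol too high and lose its minimum. The group would then predict fleeting leaks because of a topology setting. Since pore probability scales as exp(−ΔG/RT), even 10 kJ/mol changes it about fiftyfold.

Before predicting release, count spanning and U-shaped peptides on both sides of the backmapping step. Evidence for the helical default is narrow, results differ among laboratories, and the energies lack experimental validation. If affordable, test whether the minimum survives a hinged preparation, and report that outcome separately.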